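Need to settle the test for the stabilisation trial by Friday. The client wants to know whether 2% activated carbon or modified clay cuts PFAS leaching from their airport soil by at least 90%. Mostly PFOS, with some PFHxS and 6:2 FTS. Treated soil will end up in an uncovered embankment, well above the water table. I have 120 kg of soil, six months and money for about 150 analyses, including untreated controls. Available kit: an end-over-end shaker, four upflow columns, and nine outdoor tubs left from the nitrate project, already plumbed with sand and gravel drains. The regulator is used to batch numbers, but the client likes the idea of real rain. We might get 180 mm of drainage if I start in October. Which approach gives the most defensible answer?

Use batch tests for the pass or fail decision, backed by the upflow columns. The regulator gets familiar numbers, and the columns show whether the reduction survives prolonged flushing.

I wouldn't base the verdict on the tubs. Through 30 cm of soil, 180 mm is only about 0.4 L/kg, and unsaturated sand drains retain PFOS at air-water interfaces. As a rough estimate, just 3 cm of drained sand could delay it by your whole 180 mm. Even the control could release too little to demonstrate a 90% cut.

1. Homogenise the soil and analyse three samples, plus three by total oxidisable precursor assay (6 analyses). Prepare three separate 5 kg mixes each of untreated, carbon and clay, dosing by dry weight, and keep them moist.
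2. Batch test every mix after 7 days, 28 days and four months, at 10 L/kg for 24 hours (27 analyses). Centrifuge in polypropylene, since filters can remove PFOS.
3. Challenge each mix with acidic conditions, alkaline conditions and ten wet-dry cycles in separate batch tests (27 analyses).
4. Run the columns twice, each time with untreated, carbon, clay and one duplicate. Saturate for two days, pump at about 15 cm/day and collect seven fractions up to 10 L/kg (56 analyses). Allow about a month per run, and compare cumulative mass released.
5. Keep the remaining 34 analyses for blanks, spikes and repeats.

Agree the criterion with the regulator first. I'd propose a 90% reduction against untreated soil at 28 days for each compound, reported with confidence intervals, because a total dominated by PFOS could hide poorer results for PFHxS and 6:2 FTS. Ask for reporting limits below 1% of the untreated concentrations.

Saturated tests don't reproduce an aerated embankment, where precursors can transform, so tubs are worthwhile if the client will fund a year or two. In that case, run three per treatment, replace the sand and gravel with stainless mesh, and analyse composites weighted by drainage volume. Check first that PFOS passes the new base as quickly as a tracer at a realistic drip rate.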